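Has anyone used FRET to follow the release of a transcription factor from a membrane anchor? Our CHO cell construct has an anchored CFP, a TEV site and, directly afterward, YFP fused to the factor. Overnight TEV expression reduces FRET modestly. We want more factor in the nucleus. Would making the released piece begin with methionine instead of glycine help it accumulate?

It could nearly eliminate release. A site pressed against folded YFP can remain mostly uncut overnight, and methionine, though tolerated in vitro, may slow cutting roughly tenfold more. Keep glycine and add a charged spacer of about ten residues, such as FLAG, before YFP. That can give almost full cleavage and preserve the product. Evidence is limited and may not transfer to membranes, so compare both constructs at one subsaturating protease dose. Corrected FRET efficiency should approach zero relative to protease-free controls, while the calibrated whole-cell CFP-to-YFP ratio stays near one.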